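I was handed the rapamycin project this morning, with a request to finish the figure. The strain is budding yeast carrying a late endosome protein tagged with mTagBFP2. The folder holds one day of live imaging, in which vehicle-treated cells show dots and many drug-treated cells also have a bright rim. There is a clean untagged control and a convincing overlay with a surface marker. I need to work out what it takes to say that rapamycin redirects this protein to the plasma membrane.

My first thought was to count more cells, but the tag changes my plan. Many mTagBFP2 fusions to internal yeast proteins show up at the plasma membrane spuriously, and one construct can do so in one experiment and look normal in the next. A single drug-versus-vehicle pair could therefore mimic trafficking, however many cells I count.

The existing controls tell me only that the rim is not autofluorescence and that it lies at the surface. Tagging the other end would keep the same fluorophore, and a healthy growth curve would not prove correct localization.

So my main job is to make a GFP version, leaving the promoter, linker, terminus and copy number alone. I will run blue and green strains side by side, each with vehicle and rapamycin, on at least three separate days. For every sample I will divide rimmed cells by cells scored, keeping the days apart.

If the drug reproducibly brings out green rims too, I can write "relocalizes." If rims occur only in blue, I will write "probable tag artifact." I shouldn't prejudge it, because the artifact is known only qualitatively, from unstressed log-phase cells, and its cause is unknown. For now, the legend will mention the rim with that caveat and say nothing about trafficking.

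The dots may be fine either way. I will compare them with markers for late endosomes and other punctate organelles, in about 30 cells in each of three replicates. A match must share a z-section and overlap by more than half its area. I will divide matches by total dots in each channel and trust the channel with fewer dots if brightness differs. I want more than 44% with late endosomes and less than about 5% elsewhere, counting late Golgi and early endosomes together.

Today I will order the GFP tagging primers.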